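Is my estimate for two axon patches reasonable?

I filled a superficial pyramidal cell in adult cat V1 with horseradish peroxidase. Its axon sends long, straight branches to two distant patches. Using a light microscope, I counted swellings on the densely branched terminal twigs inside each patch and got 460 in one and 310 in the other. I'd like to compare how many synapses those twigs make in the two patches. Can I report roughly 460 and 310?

Yes, one synapse per swelling is a sound approximation for those counts.

The time to worry is when a tally includes the straight, sparsely beaded branches running from patch to patch. Only about half of their swellings are synaptic, because the others have mitochondria inside but no vesicles. A count from those branches would need multiplying by about 0.55.

You counted on terminal twigs inside the patches, where almost every bouton makes a synapse. Your conversion factor is therefore about 1, giving approximately 460 and 310 synapses, or a ratio near 1.5. Applying the lower factor would make both numbers far too small.

In your methods, say how you drew the patch boundaries and what size qualified as a swelling, and make sure those rules were the same for both patches. Call the numbers light-microscope estimates, since the conversion has not been checked in many cells. Should you want direct confirmation, follow a sample of the boutons through serial electron microscope sections and look for vesicles and postsynaptic densities.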